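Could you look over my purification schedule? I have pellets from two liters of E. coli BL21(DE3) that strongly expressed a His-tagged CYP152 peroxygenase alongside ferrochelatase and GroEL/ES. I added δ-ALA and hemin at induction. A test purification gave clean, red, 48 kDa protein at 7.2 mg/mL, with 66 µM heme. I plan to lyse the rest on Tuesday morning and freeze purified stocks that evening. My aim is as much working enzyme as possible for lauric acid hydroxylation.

Move the columns to Wednesday and give the lysate a night with hemin. Your test sample contains 150 µM enzyme, so just 44% carries heme despite the supplements. Purifying on Tuesday would skip the chance to load the remainder. The extra day should bring you near 75% occupancy and yield about 1.5 times as much holoenzyme, even after overnight losses.

1. Break the cells in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and spin down the debris.
2. Bring the supernatant to 0.1% (v/v) polyethylenimine, then centrifuge away the nucleic acids.
3. Measure total protein in the liquid and calculate **hemin (mg) = 0.02 × protein (mg/mL) × volume (mL)**. If you have 70 mL at 25 mg/mL, weigh out 35 mg.
4. Add the hemin. I suggest dissolving it fresh in a little dilute NaOH, dripping it in while stirring, and checking the pH afterward.
5. **Incubate for 16 hours.** I would use slow mixing at 4 °C under foil. These handling suggestions are ordinary practice rather than tested requirements.
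6. On Wednesday, centrifuge and discard whatever has precipitated.
7. Bind to Ni-NTA, wash at 50 mM imidazole and elute at 250 mM.
8. Desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. Together, the columns clear the excess hemin.

Recalculate occupancy as moles of heme by pyridine hemochromagen over moles of enzyme by Bradford. Look for a Soret maximum at 415-416 nm and smaller bands around 536 and 571 nm. Since nonspecifically bound hemin also registers, verify that lauric acid moves absorbance toward 390 nm, and determine turnover per heme.

This recipe has a narrow evidence base and may not be optimal, so purify a little untreated lysate to compare occupancy and total activity. If you reach about three quarters, stop there. Another incubation after purification is unlikely to add anything.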